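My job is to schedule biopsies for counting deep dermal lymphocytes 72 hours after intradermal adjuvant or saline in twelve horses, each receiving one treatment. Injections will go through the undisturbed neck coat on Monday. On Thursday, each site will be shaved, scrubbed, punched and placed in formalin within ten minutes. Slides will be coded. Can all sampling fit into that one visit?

Observer bias is the obvious concern, but coded slides deal with it. What makes me pause is that controls get an abrasive procedure too. If that recruits the cells I am counting, the raised background could obscure the adjuvant's contribution. Horse skin shaved and scrubbed days earlier can look fine while harbouring microscopic ulcers and lymphocyte-rich inflammation, saline sites included.

Such an infiltrate takes hours to days to assemble, however. These samples reach fixative within ten minutes of the razor, and nobody prepares the skin on Monday. Preparation has no time to fill the deep dermis with lymphocytes.

I will book the single Thursday visit, sample the horses in injection order to hold the interval at 72 hours, and compare adjuvant with saline counts as planned.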